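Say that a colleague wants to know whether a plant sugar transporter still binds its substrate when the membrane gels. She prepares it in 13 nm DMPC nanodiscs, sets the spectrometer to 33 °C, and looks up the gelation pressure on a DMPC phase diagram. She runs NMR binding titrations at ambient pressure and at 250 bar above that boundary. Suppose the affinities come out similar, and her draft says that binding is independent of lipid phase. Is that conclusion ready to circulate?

It is not ready, because nothing yet shows that her discs gelled. The diagram describes lipid without protein. An embedded protein can postpone gelation in DMPC nanodiscs by hundreds of bar, which would be enough to leave both titrations in mostly fluid lipid. Whether this transporter does so in 13 nm discs is unknown, so she needs a measurement and cannot borrow another protein's correction.

She should take loaded and empty discs at 33 °C, starting with both fluid, and acquire a one-dimensional proton spectrum every 100 bar after 15 minutes of equilibration. Gelation appears as a sigmoidal loss of acyl-chain intensity, with its midpoint at the inflection. A steady downward slope is insufficient. If there is no inflection, she should repeat at a lower temperature when the signals remain strong, or a higher one when they are weak from the outset.

If the two midpoints agree, the empty-disc value will serve at that temperature. If they differ, the loaded curve decides. For now, she should describe the affinities by pressure alone, then repeat the second titration above the measured transition if her original setting falls short.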